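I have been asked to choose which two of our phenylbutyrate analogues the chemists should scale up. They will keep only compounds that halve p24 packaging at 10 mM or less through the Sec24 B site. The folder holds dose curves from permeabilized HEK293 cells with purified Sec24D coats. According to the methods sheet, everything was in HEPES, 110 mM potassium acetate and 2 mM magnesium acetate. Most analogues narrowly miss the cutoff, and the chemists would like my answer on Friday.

I can't reject those near misses yet. Acetate binds the B-site arginines that recognize carboxylates on cargo and these compounds, so potency may be understated. For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate), but acetate's affinity is unknown, so I can't correct the curves.

I'll request repeats in 20 mM HEPES, pH 7.2, 110 mM KCl and 2 mM MgCl2, with the final cell wash and coat stocks in chloride and NaCl balancing sodium. Running one analogue and its untreated control in acetate at equal ionic strength will show any shift. I'll choose from the chloride curves.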